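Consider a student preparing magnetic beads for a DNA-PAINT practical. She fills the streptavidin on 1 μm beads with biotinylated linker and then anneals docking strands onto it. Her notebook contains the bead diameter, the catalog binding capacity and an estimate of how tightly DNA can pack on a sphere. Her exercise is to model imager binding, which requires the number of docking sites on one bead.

This number must be measured. Beads made this way can present hundreds of usable sites, roughly a thousandfold below catalog capacity, and even packing estimates overshoot. The cause is untested, and other products may differ.

Record whole beads with inclined illumination and astigmatic optics, giving each site about one visit (500 pM imager for 30 minutes at k_on = 10⁶ M⁻¹ s⁻¹). Join consecutive detections into events. Simulate binding kinetics for trial site numbers, and select the number that reproduces each bead's event total. Carry the assumed on-rate into the model.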